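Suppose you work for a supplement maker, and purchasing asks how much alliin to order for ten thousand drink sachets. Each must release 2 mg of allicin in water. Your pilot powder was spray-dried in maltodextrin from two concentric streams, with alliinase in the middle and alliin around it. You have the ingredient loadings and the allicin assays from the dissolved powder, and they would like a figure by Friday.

Before you scale those assays, remake the pilot with alliin inside and alliinase outside. Otherwise you may budget for an avoidable yield loss of a fifth or more. The enzyme tolerates gentle drying, but in the core it stays wet longest, and alliin probably diffuses in and reacts prematurely. That mechanism is inferred, so assay both powders yourself, an hour after dissolving. Then divide the 20 g of allicin you need by the better yield, which cannot exceed 0.46 g per gram of alliin, and allow for powder lost in collection.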